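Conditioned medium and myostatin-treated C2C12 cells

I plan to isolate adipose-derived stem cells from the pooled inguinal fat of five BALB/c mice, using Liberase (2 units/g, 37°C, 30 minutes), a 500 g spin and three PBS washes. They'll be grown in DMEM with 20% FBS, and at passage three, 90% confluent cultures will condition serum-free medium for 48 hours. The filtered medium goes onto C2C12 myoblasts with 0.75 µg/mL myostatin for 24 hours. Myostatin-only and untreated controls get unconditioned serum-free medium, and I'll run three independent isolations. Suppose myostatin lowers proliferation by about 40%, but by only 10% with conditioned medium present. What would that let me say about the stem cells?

Liberase releases leukocytes and endothelial cells along with stromal cells, and the spin collects them all. Washing and medium changes remove nonadherent cells, but plastic also retains macrophages. To explain the rescue, these would need to remain numerous or secrete something unusually potent. By passage three, proliferating stromal cells normally dominate and macrophages, which detach poorly, have been depleted. A major contribution is therefore unlikely, and CD45 staining would confirm that. The enzyme itself is long gone by then.

The 20% FBS also leaves growth factors on the cells and plastic. Without rinsing, carryover could amount to roughly 0.5% serum, enough to help starved myoblasts, whereas two rinses before conditioning make it minor. Filtration may adsorb some protein and conditioning consumes nutrients, but both would tend to weaken the rescue.

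Finally, the medium could stimulate growth whether or not myostatin is present. That is quite plausible against a serum-free baseline, but it affects the mechanism claimed, leaving the benefit itself intact.

The result would support saying that these adipose-derived stem cell cultures release soluble factors that offset myostatin's suppression of C2C12 proliferation, without cell contact. Proliferation rises from 60% to 90% of untreated, recovering about three quarters of the deficit. It would not identify the factor or show that myostatin signalling is blocked. A group given conditioned medium without myostatin would help distinguish specific protection from general growth stimulation.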